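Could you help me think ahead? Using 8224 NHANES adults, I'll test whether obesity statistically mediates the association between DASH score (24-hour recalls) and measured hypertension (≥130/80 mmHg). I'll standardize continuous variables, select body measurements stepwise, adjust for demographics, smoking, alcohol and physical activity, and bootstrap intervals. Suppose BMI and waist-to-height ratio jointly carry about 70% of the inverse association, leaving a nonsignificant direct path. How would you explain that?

Let's draw two routes from DASH score to hypertension, one through body size and one bypassing it. People with higher scores tend to be leaner, and adiposity raises pressure through sympathetic activation, sodium retention and insulin resistance. A large indirect path is therefore plausible. Because BMI and waist-to-height ratio overlap heavily, we should trust their joint contribution more than either separate share.

Could adjusting for smoking, alcohol and activity manufacture that share? It could if they were mainly consequences of diet, or if conditioning on them opened strong spurious paths. They are much more plausibly accompanying habits that influence weight and pressure, so adjustment is appropriate. It would have to move the paths substantially to erase a 70% share, which seems unlikely, and a demographics-only model will show how sensitive we are.

Next, we measure everything at about the same time. Diagnosed people may improve their diets, and treated people may fall below 130/80. Both are common enough to shift the percentage, so we should repeat the analysis counting medication users as hypertensive, and again excluding diagnosed people. Neither check establishes which came first.

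Finally, we might overread the direct path. It is only 30% of a probably modest association, so it can easily miss significance. A day or two of recall also captures current diet noisily, whereas body size reflects years of habits, which can favour the indirect route. DASH can lower pressure without weight loss, and this result would not contradict that.

We would explain it as the statistical mediation you set out to test: people with more DASH-like diets have less hypertension, and their lower general and central adiposity accounts for about 70% of that association in this model. We would report survey-weighted estimates with bootstrap intervals, describing the remaining path as imprecisely estimated and making no claim of complete or causal mediation.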